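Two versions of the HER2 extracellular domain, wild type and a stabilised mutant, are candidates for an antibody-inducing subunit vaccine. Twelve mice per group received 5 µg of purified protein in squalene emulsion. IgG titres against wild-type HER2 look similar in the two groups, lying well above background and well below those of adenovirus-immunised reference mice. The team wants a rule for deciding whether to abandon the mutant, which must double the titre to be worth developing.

Begin with how antigen reaches the immune system. With an adenoviral vector, supply is roughly the number of transduced cells multiplied by the output of each. Dilution may reduce only the first factor, leaving enough antigen per cell to obscure a better design. This is an unconfirmed explanation for why adenoviral ties can need retesting in a weaker format.

Here the mice received a fixed, small amount of protein. No transduced cells are producing a surplus, and titres have room to rise or fall. The standard two-group comparison therefore applies.

1. Differences between animals tend to multiply titres. Model each titre as its group's typical value times a random factor. Taking log10 makes that variation additive.
2. Calculate the mean log titre for each group, and let d be the mutant mean minus the wild-type mean. The ratio of geometric mean titres is then 10^d.
3. Calculate the standard deviations of the log titres, s₁ and s₂. With equal group sizes and similar spreads, pool them as s = √[(s₁² + s₂²)/2].
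4. Each mean has estimated variance s²/12. The groups are independent, so their variances add, giving a standard error of SE = s√(2/12).
5. There are 22 degrees of freedom, for which the 95% t multiplier is 2.074. The ratio's confidence interval runs from 10^(d − 2.074 SE) to 10^(d + 2.074 SE).
6. Abandon the mutant if the upper limit is below two, because the required gain has been excluded. An interval containing two leaves that gain possible.
7. If the result is unresolved, size a repeat with n ≈ 16(s/log10 2)² mice per group, which gives about 80% power to detect a doubling.

The existing titres are the right data for this rule, and the team can act on it without adding another platform.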